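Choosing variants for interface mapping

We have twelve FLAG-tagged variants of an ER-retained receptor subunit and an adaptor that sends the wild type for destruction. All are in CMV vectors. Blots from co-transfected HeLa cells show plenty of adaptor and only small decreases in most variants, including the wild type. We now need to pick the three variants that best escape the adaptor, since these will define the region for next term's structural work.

1. Move the variants to a weaker promoter, such as SFFV U3, before ranking them. CMV-driven substrate can appear resistant, probably because it saturates endogenous disposal factors. The present ranking may therefore reflect expression.
2. Try 50 to 500 ng of substrate plasmid per six-well dish well, with total DNA fixed, to find the lowest reliably quantifiable signal.
3. Include an unrelated FLAG protein in the same vector to correct for nonspecific effects. Fraction remaining is the variant's plus/minus-adaptor ratio divided by the control's.
4. Work where lowering substrate no longer lowers that fraction, since a continuing fall means degradation is still masked. The promoter evidence is qualitative and narrow, so this check decides.
5. Only then titrate the adaptor, which can keep CMV. Too much can destroy resistant variants and erase the differences we need.
6. Shortlist variants that persist while similarly expressed wild type is lost. Confirm by chase, because abundance alone does not establish turnover.
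7. Test their binding with the old CMV constructs, which help preserve complexes.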